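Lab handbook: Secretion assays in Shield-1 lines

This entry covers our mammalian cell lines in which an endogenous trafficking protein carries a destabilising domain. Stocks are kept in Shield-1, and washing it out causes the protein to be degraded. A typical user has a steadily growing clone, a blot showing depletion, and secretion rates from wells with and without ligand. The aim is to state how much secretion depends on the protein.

1. Plate the unmodified parent beside the clone, each with and without Shield-1, at matched density. The fusion may work poorly or be incompletely stabilised, and steady growth does not exclude either problem.

2. Record secretion per cell per hour. Setting the ligand-treated clone to 100% would hide any defect present in both arms.

3. Calculate B = clone with ligand/parent with ligand. This is the decisive check, because it shows whether your starting point is normal.

4. Calculate W = clone without ligand/clone with ligand. Report B, W and B × W with confidence intervals. The product gives the proportion of normal secretion retained if Shield-1 has no effect on the parent.

5. Interpret W as usual when B is close to one. When B is low and W is close to one, record a pre-existing defect with no detectable effect of washout. This cannot establish that the protein is in surplus.

6. Trace a low B with independent clones, ligand titration and an antibody to the native protein. Settle flat results by knockout, since leftover protein may still function.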